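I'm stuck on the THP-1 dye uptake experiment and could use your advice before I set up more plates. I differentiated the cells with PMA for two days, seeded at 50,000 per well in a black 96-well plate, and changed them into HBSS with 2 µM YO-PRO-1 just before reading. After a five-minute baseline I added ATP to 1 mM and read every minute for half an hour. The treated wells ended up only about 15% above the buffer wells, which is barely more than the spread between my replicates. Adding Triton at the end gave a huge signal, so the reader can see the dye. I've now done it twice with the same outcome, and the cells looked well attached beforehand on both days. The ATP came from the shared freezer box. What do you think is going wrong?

My best bet is that 1 mM ATP is too weak a stimulus in HBSS. Human P2X7 needs a lot of free ATP, and the calcium and magnesium in standard HBSS both bind ATP and inhibit the receptor. These are the causes I'd consider, in order.

1. The buffer and dose are limiting. Try 130 mM NaCl, 5 mM KCl, 10 mM glucose and 10 mM HEPES at pH 7.4, with no magnesium and 0.1 mM calcium. Use 3 to 5 mM ATP and read at 37°C, since uptake is much slower at room temperature.

2. The shared ATP is degraded or was never neutralized. Acidic ATP can lower the pH of HBSS enough to inhibit P2X7. Make your own 100 mM stock, adjust it to pH 7.4 with NaOH, and freeze single-use aliquots.

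3. The cells express little P2X7. This varies with THP-1 stock and differentiation. Try resting them for 24 to 48 hours without PMA, or treating overnight with interferon gamma at about 20 ng/mL plus LPS at 100 ng/mL, if activation suits your experiment.

One plate should separate these. In both HBSS and the low-divalent buffer, run triplicates of buffer alone, old and fresh ATP at 1 and 5 mM, and 300 µM BzATP if you have it. Include 5 mM fresh ATP after 20 minutes with 10 µM A-740003 to confirm P2X7 dependence. Rescue by buffer or dose points to the first cause, and rescue only by fresh agonist to the second.

Compare baseline-subtracted slopes, read from the bottom if the plate allows, and check attachment afterward, because cells can lift in low calcium.

If nothing works, look at the wells under a fluorescence microscope, since the reader can miss a small responding population, and test the same reagents on J774 cells. If those respond, thaw a fresh THP-1 vial.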